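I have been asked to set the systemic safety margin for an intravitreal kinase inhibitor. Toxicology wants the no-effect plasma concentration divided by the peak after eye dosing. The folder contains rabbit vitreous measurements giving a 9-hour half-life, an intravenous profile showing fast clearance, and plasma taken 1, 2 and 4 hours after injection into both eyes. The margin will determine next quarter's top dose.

My denominator is the weak point, because those draws may all precede the peak. Drug leaving the vitreous can pass through a second, nearly as slow stage before reaching blood. Using the highest measured value could therefore flatter the margin, while a direct-transfer prediction could roughly double the true peak.

I'll fix the vitreal rate at k1 = ln(2)/9 per hour and take systemic parameters from the intravenous profile. Starting with both eyes' doses in the vitreous, A, I'll simulate two plasma inputs. One is k1·A. The other is k2·B, with a transit compartment obeying dB/dt = k1·A − k2·B and k2 ranging from k1/3 to 3·k1.

Then I'll request dense sampling from the first hour through 27 hours, with a tail to 54. After confirming dose proportionality, I'll fit one k2 across doses.

Labs disagree about this delay, and some drugs peak early, so I must compare both models against our rise, peak and tail. The margin stays provisional until I can calculate it from the supported curve.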